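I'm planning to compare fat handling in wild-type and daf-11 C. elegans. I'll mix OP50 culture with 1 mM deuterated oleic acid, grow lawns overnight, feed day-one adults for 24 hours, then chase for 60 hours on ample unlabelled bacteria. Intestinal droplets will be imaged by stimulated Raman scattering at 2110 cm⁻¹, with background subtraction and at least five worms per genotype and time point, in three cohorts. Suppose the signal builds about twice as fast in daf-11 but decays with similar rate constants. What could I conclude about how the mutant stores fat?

The C–D signal at 2110 cm⁻¹ reports label arriving in droplets minus label leaving, so a faster rise alone could mean either more deposition or slower removal. Your chase separates these. With similar decay constants, both genotypes lose about the same fraction of their labelled fat per hour, so slower removal cannot reasonably explain a twofold faster rise.

You could conclude that daf-11 worms deposit dietary oleate, or its products, into intestinal droplets about twice as fast, with little change in fractional turnover. If those rates persist, this pool should settle at roughly twice the wild-type size. At that point the absolute amount leaving per hour would also be higher, because the same fraction is drawn from a larger store.

Describe the result as increased incorporation of dietary fatty acid, a term that covers ingestion, absorption and esterification, while the decay covers both breakdown and export, including yolk. Fit the rates for each cohort and report the mutant-to-wild-type ratios with confidence intervals to show how closely the decay constants agree.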